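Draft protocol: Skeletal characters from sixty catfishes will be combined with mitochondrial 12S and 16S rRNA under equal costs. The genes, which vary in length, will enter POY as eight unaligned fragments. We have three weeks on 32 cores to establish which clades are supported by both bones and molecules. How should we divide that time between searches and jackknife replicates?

Comments: Every replicate lets one dataset be rearranged to agree with the other, and repetition cannot expose a bias that all repeats share. Here bases may shift toward the skeletal tree, so apparent joint support could come mainly from bones. Arthropod rRNA can behave this way, and catfishes need checking before you budget replicates.

1. Fix positions established by secondary structure as prealigned, with gaps as a fifth state.
2. Optimize only ambiguous regions, keeping non-homologous helices in separate fragments.
3. Compare fixed-site, molecular and skeletal trees with constrained and unconstrained combined trees, watching for molecular clades that vanish as alignments change.
4. Spend the remaining time on Bremer support for the constrained tree, since jackknifing unaligned data samples whole fragments.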